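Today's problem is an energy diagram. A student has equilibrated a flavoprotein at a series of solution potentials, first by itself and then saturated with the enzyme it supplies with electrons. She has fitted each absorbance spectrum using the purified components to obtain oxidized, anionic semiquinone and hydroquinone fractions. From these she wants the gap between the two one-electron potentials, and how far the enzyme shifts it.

That gap depends on the radical fraction, so secure it first. A bound partner can dim the semiquinone while making more of it. Her fit could therefore shift the gap the wrong way.

She should mix preformed semiquinone with the enzyme anaerobically and compare against their summed spectra, allowing for dilution. Missing absorbance without electron transfer or radical loss indicates dimming. This is documented for one pair, so she must check hers.

She should also freeze matched samples with and without enzyme, count radicals by nonsaturating electron paramagnetic resonance against known standards, and calculate her gap from those counts.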